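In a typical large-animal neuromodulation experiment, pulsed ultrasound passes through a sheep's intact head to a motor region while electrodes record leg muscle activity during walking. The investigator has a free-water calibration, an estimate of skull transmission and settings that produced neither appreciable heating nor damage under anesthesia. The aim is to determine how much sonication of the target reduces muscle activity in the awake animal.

The recorded signal arises from walking, from any modulation of the target, and from any movement provoked by the exposure. Modulation amounts to only a few percent, so provoked movement can swamp it and must be prevented.

Could calculation identify a suitable dose? Brain pulse-average intensity is free-water intensity times transmission, about 0.26 for sheep at 250 kHz. Multiplying again by duty cycle gives the temporal average. Neither quantity describes the scalp, which lies ahead of the skull and may be where sensation arises. Nor can anesthetized safety data reveal awake tolerance. Most sheep may react even when heating is negligible.

It follows that tolerance must be observed individually. Sonicate for about ten seconds, reduce intensity after head shaking or sudden movement, and repeat until neither occurs. A provisional expectation, to be checked in each animal, is one third of the anesthetized level, around 5 W/cm² in situ.

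Because the dose has changed, efficacy needs confirming. Compute 100 × (rectified amplitude − baseline) / baseline for each 30-second segment. Suppression appears as a reversible contralateral decrease missing from randomized no-ultrasound and intensity-matched off-target sessions.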